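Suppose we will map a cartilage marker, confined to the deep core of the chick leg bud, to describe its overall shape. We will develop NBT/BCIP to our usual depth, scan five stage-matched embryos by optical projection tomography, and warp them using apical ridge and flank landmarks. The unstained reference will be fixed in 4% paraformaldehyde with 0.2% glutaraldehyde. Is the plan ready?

A dim reference is the common concern, but the glutaraldehyde will strengthen its autofluorescence. Consider instead that location is being read after processing that can merge neighbours, crediting one with another's contents. Grinding an insect gut whole, for example, makes enzymes in its wall seem to be among the food.

The equivalent in limb mapping needs a thin landmark epithelium hidden by its own dark stain, whose signal then spreads inward and falsely overlaps the mesenchyme. This probe labels only the core. The ridge has no precipitate to conceal it and no signal to misplace.

The plan can run as written. Fit the spline to each specimen's anatomy, confirm the fit, carry the signal through the same warp, and take the median of the five maps.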